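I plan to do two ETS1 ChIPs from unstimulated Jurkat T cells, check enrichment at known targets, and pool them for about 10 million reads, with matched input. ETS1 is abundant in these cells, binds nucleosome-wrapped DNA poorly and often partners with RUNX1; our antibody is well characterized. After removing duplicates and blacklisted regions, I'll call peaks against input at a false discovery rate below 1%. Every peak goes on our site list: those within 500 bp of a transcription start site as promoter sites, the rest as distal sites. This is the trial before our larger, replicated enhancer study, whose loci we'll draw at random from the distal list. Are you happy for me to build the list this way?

The list will be sampled at random, so what matters is whether a typical distal peak is a real ETS1 site. An abundant protein, a well-characterized antibody and enrichment at known targets give good reason to expect the ChIP to work. Pooling loses information about reproducibility, and 10 million reads will miss some weak sites, but an incomplete list is acceptable for a trial. Recovery through RUNX1 would still reflect ETS1 occupancy, which is relevant to an enhancer study.

DNA can also reach the library without ETS1, by sticking to beads or surviving the washes, and such background makes up most reads in a typical ChIP. Input corrects for copy number and shearing, while duplicate removal and blacklisting remove familiar artifacts. Input never passes through the immunoprecipitation, however. The 1% threshold describes enrichment under a statistical background model, so it does not guarantee that 99% of peaks are bound sites. After pooling, a pileup peculiar to one preparation can also pass.

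The next issue is where those false peaks would land. Windows of 500 bp on either side of transcription start sites cover only about 1 to 2% of the genome, yet should hold many of the strongest ETS1 sites. Nearly all scattered false peaks will fall into the distal class, which is defined only by exclusion. The overall list could look convincing, and known targets could validate well, while the distal portion carries a substantial error rate. Random selection would pass that rate straight into the larger study, where replication would expose it only after the loci were chosen.

ETS1's poor binding to nucleosomal DNA offers an independent test. Real sites should lie mostly in accessible chromatin, which covers only a few percent of the genome, so requiring accessibility should remove most scattered background at little cost in true sites. Open regions can themselves be recovered nonspecifically, so overlap improves the odds without proving binding.

I would keep the ChIP design, but I would not accept every peak. Require overlap with DNase or ATAC accessibility in unstimulated Jurkat cells, then check a dozen or so randomly chosen surviving distal peaks by qPCR in a fresh ChIP against IgG. If they hold up, draw the enhancer loci from that filtered list.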